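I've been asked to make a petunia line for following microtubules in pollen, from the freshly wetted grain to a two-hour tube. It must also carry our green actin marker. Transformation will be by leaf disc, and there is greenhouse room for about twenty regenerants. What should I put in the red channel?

I need one label to work at two stages, and I'm tempted to choose it from pictures of only the later one. Yet a protein that decorates a structure in one cellular state may drift free in another. If I select on beautiful tubes, I could discard the other plants before learning that my favourite misses the start of every movie.

Arabidopsis gives me grounds for caution. Its tagged tubulins can be diffuse in grains even when they label tubes, and EB1 is no dependable escape. The mechanism is open and labs disagree, so I'll have to find out for petunia.

I'll build LAT52::mCherry-MBD, because that MAP4 binding domain can cover both stages in Arabidopsis. I'll screen hydrated grains first, favour moderate expressers, and check germination, growth and fertility. Since tubes can grow almost normally without microtubules, I'll also require both stages to resemble antibody-stained wild-type pollen.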